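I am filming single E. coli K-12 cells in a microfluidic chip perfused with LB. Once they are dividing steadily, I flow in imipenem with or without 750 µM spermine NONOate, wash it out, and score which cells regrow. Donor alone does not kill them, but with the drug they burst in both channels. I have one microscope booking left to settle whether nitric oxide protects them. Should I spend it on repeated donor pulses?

Spend it on a different feed. LB seems to let cells sustain proton motive force under NO, which keeps them susceptible. Run identical doses in LB and minimal salts with 0.4% glucose, pregrowing cells in each and confirming that imipenem alone kills. Give both feeds an uncoupler positive control, starting at 50 µM CCCP and adjusting until it is harmless alone. Measure depolarization off-chip with DiSC3(5) after 15 minutes of NO. If the donor raises fluorescence and the regrowing fraction more on glucose, report protection that depends on the medium.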